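## A tagged linker can make a selective peptide look sticky

A short hydrophobic peptide displayed on phage p3 through the 27-residue His/myc linker of the pIT2 phagemid can bind substantially to milk-blocked wells containing no target. On a three-alanine spacer, the same peptide gives much less background and still binds its target. Judging it by phage ELISA on the standard linker could therefore cost you a useful ligand.

The linker contributes to the background, but how is not established. The peptide and long linker may form a sticky fusion, possibly a random coil. Alternatively, the tags may bind milk proteins, alone or with the peptide. The short spacer removes both the length and the tags, so you need not know which matters.

## Move the peptide to three alanines

If a hydrophobic peptide gives high background in pIT2, make this change before rejecting it or building a library around it.

1. Delete the tagged linker, for example by inverse PCR, leaving exactly three alanines between the unchanged peptide and p3.
2. Detect binding with an anti-phage antibody, since both tags are now gone.
3. Confirm binding on target-coated wells alongside blocker-only wells. Include non-displaying phage, but remember that stop-codon controls display no linker, so their low signal cannot clear it of blame.

## Compare linkers in other systems

The benefit is known for one aromatic nine-residue peptide in pIT2, with milk as blocker and human IgG as target. It is not established for other peptides, folded domains, or other vectors, blockers, targets or spacers.

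Outside that setting, compare both linkers in dilution series matched for virion number, on target and blocker-only wells, including non-displaying phage for each vector. This shows whether shortening helps, but not why. If the long linker gives little background, keep it. If shortening lowers background and target wells stand out more clearly across dilutions, use the short spacer, even if both signals fall. If background persists, examine the blocker, plastic and peptide. If target binding is lost, check display, then try an intermediate tag-free spacer.

## When to keep the vector or drop the peptide

Keep the standard vector when your peptide or antibody fragment already binds with low background. If non-displaying phage give equally high background, troubleshoot blocking, washing, phage dose and detection first. Reject a peptide as nonspecific if it binds blocker as strongly as target both on the short spacer and in synthetic form. If you have only seen it stick on the long tagged linker, reclone it onto three alanines before deciding.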